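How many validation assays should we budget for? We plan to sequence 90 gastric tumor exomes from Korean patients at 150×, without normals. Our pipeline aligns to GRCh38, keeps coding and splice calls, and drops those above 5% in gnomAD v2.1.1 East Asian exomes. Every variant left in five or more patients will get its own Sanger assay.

Your budget rests on whatever a reference list fails to remove. Such a filter passes unlisted items along with rare ones, however precisely the listed ones were counted.

Here the list is v2.1.1, which on GRCh38 lacks some very common alleles, probably through liftover losses and differences in calling, coverage and quality control. Those alleles will recur across patients and swell your order. Sanger sequencing of the tumors will then confirm them, because they really are there.

The release matters even for coding variants at 5%: in a pipeline like yours, expect v4.0 exomes to remove roughly a quarter more. Before costing anything, normalize the calls and reannotate with current East Asian frequencies, keeping missing values distinct from zero. Remove variants above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. Check the recurrent survivors against a second Korean resource, and budget from what remains.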